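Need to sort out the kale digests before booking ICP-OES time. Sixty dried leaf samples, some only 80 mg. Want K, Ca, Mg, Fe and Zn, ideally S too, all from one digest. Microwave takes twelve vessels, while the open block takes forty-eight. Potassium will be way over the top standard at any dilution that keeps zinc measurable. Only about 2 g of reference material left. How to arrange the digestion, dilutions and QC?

Use the microwave, since closed vessels retain sulfur better. The block is reasonable only if you drop S.

1. Run seven batches, each with up to nine samples, a blank, a reference and a duplicate where material allows.
2. Digest 80 to 100 mg in 5 mL nitric acid and 1 mL peroxide, subject to your vessels' minimum volume. Let it pre-react, hold at 190 °C for 20 minutes, then make up to 25 mL.
3. Read Fe, Zn and S undiluted, and K, Ca and Mg at about 1:20, with acid-matched standards and a check every ten samples.
4. Use 100 mg of reference per batch (0.7 g total), aiming for 90 to 110% recovery. Expect more scatter below the certificate's minimum mass.

When booking, request purged optics for sulfur.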